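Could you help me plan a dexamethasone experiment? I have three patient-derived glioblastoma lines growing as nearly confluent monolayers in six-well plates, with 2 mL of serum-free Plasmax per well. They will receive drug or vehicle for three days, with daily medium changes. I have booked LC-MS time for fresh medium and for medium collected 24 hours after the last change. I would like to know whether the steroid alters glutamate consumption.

Move most of your sampling into the first three hours. Cells like yours can remove Plasmax's roughly 100 µM glutamate in that time, then go about 21 hours with almost none. By morning, both groups could have consumed the same 200 nmol, even if one did so much faster.

At the final change, collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours from parallel wells, including cell-free controls. Measure protein for each condition.

Correct for cell-free drift and fit only the initial straight decline. Multiply the fall in µM per hour by your 2 mL and divide by mg protein. Compare drug with vehicle using these rates, which are in nmol per hour per mg.

Each fit needs several points well above the detection limit, and removing the last should hardly alter the slope. Otherwise, sample sooner or add more medium. Include glutamine in the assay, since some glutamate may return in that form.

Rapid clearance is not seen in every lab, so pilot one plate before using your booking.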